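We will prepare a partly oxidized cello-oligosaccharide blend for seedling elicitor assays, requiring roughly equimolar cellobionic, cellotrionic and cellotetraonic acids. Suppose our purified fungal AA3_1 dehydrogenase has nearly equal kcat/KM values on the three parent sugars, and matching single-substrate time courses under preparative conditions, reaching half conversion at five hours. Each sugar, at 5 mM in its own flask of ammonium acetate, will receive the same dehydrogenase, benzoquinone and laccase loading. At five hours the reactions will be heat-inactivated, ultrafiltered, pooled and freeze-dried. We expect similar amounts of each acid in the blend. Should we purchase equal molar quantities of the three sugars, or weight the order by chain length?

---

Half conversion of 5 mM sugar gives about 2.5 mM oxidized product in each flask. Similar kcat/KM values alone would not guarantee this, because 5 mM may be well above KM, where turnover and substrate inhibition matter more. The matching preparative time courses settle that point directly. Competition could favor one chain length in a shared pot, but these sugars meet only after the enzymes have been inactivated and removed.

Regenerating benzoquinone for that much product consumes about 1.25 mM oxygen, roughly five times the content of air-saturated water. Aeration is therefore necessary and might limit the rate, but the demand is the same in each flask and is already reflected in the time courses. The dehydrogenase oxidizes the reducing end without shortening the chain, so each mole of converted sugar gives one mole of the corresponding lactone. With purified enzyme, substantial cleavage of the longer sugars is unlikely.

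The workup could still skew recovery. However, the lactones share the same reactive ring and should hydrolyze similarly, helped by heating. Even a few minutes of continued turnover during inactivation is small beside five hours. All three acids are below 700 Da, far under the usual cutoff for retaining enzymes, and neither they nor their ammonium salts should evaporate during freeze-drying. Nothing here suggests an appreciable bias by chain length.

Pooling equal volumes should very likely give roughly equimolar acids, about 0.83 mM each before drying, alongside similar amounts of each parent sugar. Purchase equal molar quantities and proceed as planned. On an anhydrous basis, that means cellobiose, cellotriose and cellotetraose in a mass ratio of about 1 to 1.47 to 1.95.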